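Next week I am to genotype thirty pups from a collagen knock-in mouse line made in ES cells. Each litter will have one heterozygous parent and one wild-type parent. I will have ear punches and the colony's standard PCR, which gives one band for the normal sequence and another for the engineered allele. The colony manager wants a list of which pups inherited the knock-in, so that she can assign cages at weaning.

A heterozygote gives a normal band whether or not its targeted chromosome also keeps a normal copy in a tandem duplication. That matters when someone claims replacement or tries to distinguish homozygotes from heterozygotes.

Here I am only being asked who inherited the allele, and with one wild-type parent there will be no homozygotes to mistype. The engineered band marks a carrier whatever lies beside it, so routine genotyping is enough. I will run the standard PCR with its usual controls and list every pup showing that band as a carrier.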